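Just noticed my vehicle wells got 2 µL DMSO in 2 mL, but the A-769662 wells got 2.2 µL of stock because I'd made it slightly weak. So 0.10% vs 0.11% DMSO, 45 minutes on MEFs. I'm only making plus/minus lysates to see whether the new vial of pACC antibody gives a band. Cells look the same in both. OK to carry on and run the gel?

Yes, carry on and run the gel. The difference between 0.10% and 0.11% DMSO is negligible and won't affect whether the antibody gives a band.

ACC runs at about 260 to 280 kDa, so use a low-percentage or gradient gel and allow a generous transfer. Expect some basal signal in the vehicle lane and a stronger band with A-769662.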